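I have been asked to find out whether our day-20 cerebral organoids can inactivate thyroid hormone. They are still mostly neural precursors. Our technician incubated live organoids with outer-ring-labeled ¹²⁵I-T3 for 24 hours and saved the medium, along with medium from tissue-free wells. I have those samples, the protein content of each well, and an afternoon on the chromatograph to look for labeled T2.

A labeled product appears in medium when cells take up tracer, convert it, and release the result. That can fail for T3 made from T4 by deiodinase-2, which young organoids may retain or destroy, so that measurement needs sonicates. My tracer, however, is T3. I am following deiodinase-3, and organoids this young do release the T2 it makes. I will run the saved medium as planned, subtract the tissue-free T2 fraction, and normalize to protein and time. I will report the result as inactivation by intact organoids, which reflects uptake as well as enzyme activity.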